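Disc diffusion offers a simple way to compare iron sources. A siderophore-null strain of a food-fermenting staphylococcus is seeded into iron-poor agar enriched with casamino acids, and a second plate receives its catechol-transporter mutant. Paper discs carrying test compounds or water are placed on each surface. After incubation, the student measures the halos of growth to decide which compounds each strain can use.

Halos show clearly only against a starved lawn. Casamino acids can contribute catechol-like iron carriers, letting the parent grow everywhere while the mutant plate stays bare. Because their prevalence is unknown, first pour disc-free plates with and without the supplement, each with and without about 20 µM FeCl₃. A supplement-dependent parent advantage that iron abolishes suggests a hidden carrier, which should be confirmed by complementation. Prefer defined agar, adding purified amino acids if needed. Measure halos once both lawns are sparse unaided, iron restores both, and a known catechol feeds only the parent.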